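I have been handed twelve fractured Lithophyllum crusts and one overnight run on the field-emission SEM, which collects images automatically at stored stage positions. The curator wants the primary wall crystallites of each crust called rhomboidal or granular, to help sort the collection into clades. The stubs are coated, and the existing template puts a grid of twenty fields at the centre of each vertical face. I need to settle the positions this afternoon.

What will be under that grid? The centre of a face is nearly all perithallus, where primary crystallites often look ragged or granular even in a plant that has rhomboidal plates. Twenty fields could agree and still give me the wrong type. The regular plates are in the hypothallus, so I must choose the positions by anatomy.

I will start with a low-magnification overview of each face. Where the crust is complete, I will mark the cells that grew directly on the substrate. Where the base is lost or damaged, I will look for a buried conceptacle and mark the prostrate cells spreading over its roof near the pore canal. Those are a secondary hypothallus.

Each position should sit where two hypothallial filaments meet, since cross walls within a filament carry little or no primary mineral. I want the outermost layer, with crystallites parallel to the membrane. The radial secondary rods and the grains lining the lumen do not count.

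The pixel size must resolve thin, tightly packed rhomboids about 0.3–0.4 µm across, possibly stacked. I will preview for face-on patches, because plates seen edge-on pass for rods tracing the cell outline. I need several cells per crust, with the tissue in every filename so that I compare like with like.

For crusts without any hypothallus, I will queue epithallial and meristem side walls. If those yield only irregular grains, the entry will be "undetermined".

I can tell the curator that rhomboidal plates plus radial secondary rods support Lithophylloideae, though they will not give a species. I should add that this tissue preference rests on limited qualitative evidence, and that other labs report mixed results. Published schemes use epithallial and meristem walls, and other clades might have hypothallial rhomboids too. As a check, I will load sequenced references from inside and outside the clade and image the same tissues.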